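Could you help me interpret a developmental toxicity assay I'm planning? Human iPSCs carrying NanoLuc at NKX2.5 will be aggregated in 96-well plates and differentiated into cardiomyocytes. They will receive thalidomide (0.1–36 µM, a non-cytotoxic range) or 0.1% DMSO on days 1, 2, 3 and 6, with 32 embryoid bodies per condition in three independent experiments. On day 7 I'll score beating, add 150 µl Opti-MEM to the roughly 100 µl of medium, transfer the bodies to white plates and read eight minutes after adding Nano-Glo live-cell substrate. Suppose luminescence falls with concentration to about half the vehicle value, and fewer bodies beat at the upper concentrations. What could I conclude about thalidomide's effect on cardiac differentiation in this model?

Let's follow one embryoid body. Thalidomide hydrolyses over hours in medium, so the cells experience pulses, with little intact drug late in the gap between days 3 and 6. However, the early doses cover mesoderm formation and the start of cardiac specification. Decay affects the apparent potency, but we wouldn't expect it to create an inhibition.

On day 7 we score beating before disturbing anything. The body then experiences dilution, pipetting, some cooling and eight minutes in substrate. That could alter its rhythm, but it is too brief to change cell identity or plausibly halve accumulated reporter, and vehicle bodies make the same journey.

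Substrate reaches the outer cells first, so could we just be measuring smaller bodies? Halving the signal would take roughly a 20–30% smaller diameter, which we should notice while scoring. The range is non-cytotoxic, and the loss of beating gives us evidence independent of substrate access.

We can therefore conclude that thalidomide impairs cardiac differentiation in this model in a concentration-dependent way, roughly halving NKX2.5 reporter output and reducing the fraction beating at day 7. We should report concentrations as nominal, and this endpoint leaves open whether differentiation is blocked or delayed.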